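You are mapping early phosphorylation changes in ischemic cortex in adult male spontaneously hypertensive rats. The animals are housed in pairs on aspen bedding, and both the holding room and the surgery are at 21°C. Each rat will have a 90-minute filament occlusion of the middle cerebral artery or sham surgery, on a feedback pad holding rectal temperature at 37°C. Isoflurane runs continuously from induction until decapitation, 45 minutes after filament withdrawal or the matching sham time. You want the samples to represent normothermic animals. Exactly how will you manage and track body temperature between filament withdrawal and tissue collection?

The isoflurane does more than keep the rat still. It dilates skin vessels and suppresses thermoregulation, so in a 21°C room an unsupported animal would cool appreciably within 45 minutes, enough to shift kinase and phosphatase activity. But anesthesia never stops here, and nothing requires the rat to leave its pad. There is no recovery cage interval, so the aspen bedding and the cage mate have no bearing on this window.

The filament can also reduce hypothalamic blood supply, and a 90-minute occlusion can produce fever. Would that separate my stroke animals from the shams? It is mainly a concern in animals that wake up and generate their own heat. Under continuous isoflurane that response is blunted, and the controller will reduce its output if the core starts to warm. The strain's tendency toward stress hyperthermia likewise needs a conscious animal.

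The rectal probe reports the core, and ischemic cortex can run cooler while its blood supply is reduced. During the period in question, however, flow is returning, the skull is closed, and warm blood should be narrowing that gap. Gas flow and the neck wound lose some heat, but shams share both. A brain probe would injure cortex and provoke the very signaling I am mapping, while a heat lamp could overwarm the head without the rectal probe registering it promptly.

That leaves the handling. Withdrawing the filament can be done on the pad, and the move to the guillotine takes seconds, too little for meaningful cooling. The existing arrangement already covers the whole interval.

I will keep every rat, including shams, anesthetized on the same feedback pad at 37°C, with the rectal probe in place until decapitation. I will record temperature at withdrawal or sham time, every five minutes afterward, and immediately before collection. I am confident this will give normothermic samples.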